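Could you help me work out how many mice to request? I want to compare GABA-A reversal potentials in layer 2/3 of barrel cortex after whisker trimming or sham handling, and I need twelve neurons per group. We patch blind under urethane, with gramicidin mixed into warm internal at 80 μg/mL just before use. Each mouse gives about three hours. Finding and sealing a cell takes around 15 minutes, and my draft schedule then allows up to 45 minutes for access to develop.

Change the 45-minute allowance before you count animals, because it determines how many attempts each mouse provides. With your warm, fresh, concentrated solution, usable patches should perforate within about 10 minutes of sealing. Those still above 100 MΩ then reportedly never become usable.

1. Time each attempt from the gigaseal, and check series resistance every 30–60 seconds.
2. Record once it levels off below 100 MΩ. If it is still higher at 10 minutes, take a new pipette to another cell.
3. Budget 25 minutes per failed perforation, including the search. Under your draft, three failures would consume the whole session. With the shorter limit, they leave 105 minutes.
4. Estimate usable neurons per mouse from your first sessions on this schedule. Divide twelve by that yield and round up for each group, keeping enough mice for independent replication.

The cutoff rests on limited experience, so plot resistance against time for every early attempt. If most fail, remake the solution first. If successes crowd the deadline, follow a few slow patches further, and budget a longer wait only if they give usable recordings.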